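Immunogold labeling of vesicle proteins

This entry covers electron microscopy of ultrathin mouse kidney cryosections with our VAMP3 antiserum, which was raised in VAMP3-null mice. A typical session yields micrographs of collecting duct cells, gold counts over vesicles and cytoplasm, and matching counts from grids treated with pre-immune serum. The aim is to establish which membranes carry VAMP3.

A gold particle marks bound antibody, whichever family member it has bound. Knockout hosts can make antibodies that recognize their own remaining paralogs, so where VAMP3 is scarce, another VAMP could supply all the vesicle labeling.

1. Blot isolated collecting ducts from matching mice beside a VAMP3-rich tissue, probing for every VAMP. This matters most, because abundance elsewhere does not predict abundance here. Start with 2–8 ng of purified standards beside 25 µg of lysate so that amounts can be compared.

2. Assign bands using target-null, paralog-heterozygous and paralog-null tissue where available, because size alone does not establish identity.

3. Label wild-type, target-null and paralog-depleted samples identically. Gold that persists without VAMP3 is not VAMP3. Pre-immune grids cannot test this, since they lack antibodies induced by immunization, and blots cannot predict cross-reaction on sections.

4. Adsorb a cross-reactive serum against the purified paralog and revalidate it, because removal may be incomplete. If VAMP3 is undetectable, choose cells that express it.

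5. Until these checks pass, report only that the antiserum labels vesicles.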